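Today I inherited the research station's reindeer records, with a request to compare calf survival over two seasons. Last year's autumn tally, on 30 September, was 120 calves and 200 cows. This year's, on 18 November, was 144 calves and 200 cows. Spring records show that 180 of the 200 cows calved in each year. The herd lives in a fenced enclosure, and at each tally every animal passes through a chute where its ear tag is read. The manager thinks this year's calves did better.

The tallies fall seven weeks apart in the season, so I should think about what that could do. In surveys of free-ranging caribou, the observed ratio can rise through autumn even as calves die, possibly because cows with calves join visible groups later than other cows. That requires some animals to go unseen. Here every animal goes through the chute, so the tally is the herd. There is no detection effect to adjust for, and a slope borrowed from field surveys would only add error. I can proceed in the ordinary way.

First, I will reconcile the tags with the register, checking that sales, slaughter or purchases have not changed the numbers and that cow losses were negligible.

Second, I calculate the ratios. They are 60 calves per 100 cows last year and 72 this year.

Third, I divide by the proportion of cows that calved, which is 0.90 in both years. With one calf per mother, survival was 0.60/0.90, or about 67%, to 30 September last year. It was 0.72/0.90, or 80%, to 18 November this year.

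Fourth, I consider the dates. A fully counted cohort can only shrink, so this year's survival on 30 September must have been at least 80%. The later tally really is conservative, and the improvement to that date is at least 13 percentage points. If deaths were dated, I can get the exact figure.

Fifth, I ask whether chance in individual fates could explain the gap. The standard error of the difference is √(0.67 × 0.33/180 + 0.80 × 0.20/180), or about 0.046. That gives a 95% interval of roughly 4 to 22 points, treating calves as independent.

Provided the register agrees, I will tell the manager that calf survival was higher this year, and I will give each estimate with its tally date.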